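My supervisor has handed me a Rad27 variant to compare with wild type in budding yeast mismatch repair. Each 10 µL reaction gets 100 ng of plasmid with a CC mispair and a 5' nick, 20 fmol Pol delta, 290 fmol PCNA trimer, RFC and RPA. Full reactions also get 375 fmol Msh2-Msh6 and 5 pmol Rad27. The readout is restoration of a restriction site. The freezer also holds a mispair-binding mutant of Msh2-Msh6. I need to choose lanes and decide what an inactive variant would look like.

I should use Msh2-Msh6 without Rad27 as my zero-activity reference, and expect it to be nearly blank. Pol delta can restore the site by strand displacement, but Msh2-Msh6 suppresses this through its PCNA interaction. If I assumed a dead nuclease would leave the polymerase-only yield, I could mistake a partly active variant for an inhibitor.

The ratio comes first. Msh2-Msh6 divided by PCNA trimer is 375/290, or about 1.3, where suppression should be nearly complete. I will titrate it to check our preparations.

For lanes, I need the core of Pol delta, PCNA, RFC and RPA alone, the core with Msh2-Msh6, the core with each Rad27, and the core with Msh2-Msh6 plus each Rad27. I predict product, then almost none with Msh2-Msh6, then recovery with wild-type nuclease. The recovered yield need not equal the core yield.

On the gel, displacement should give one normal fragment and one slowed by its flap. Mature repair should give both expected sizes. I will record total cut DNA and mature product separately. Rad27 without Msh2-Msh6 may give a mixture, or mature product at high doses, so mobility alone cannot prove mismatch-directed repair.

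For each measure, relative activity is (variant complete − reference) / (wild-type complete − reference). I will not subtract the core signal, and Pol delta can stay at 20 fmol.

To show that the blank reference reflects suppression, I will repeat it with PCNA raised well above Msh2-Msh6, or with less Msh2-Msh6. Either should restore product. Competition for PCNA could explain this, although that mechanism is unproven.

Finally, the blank lane says nothing about recognition, because the mispair-binding mutant should suppress too. That mutant belongs in a complete reaction with wild-type Rad27, where it should fail to support repair.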